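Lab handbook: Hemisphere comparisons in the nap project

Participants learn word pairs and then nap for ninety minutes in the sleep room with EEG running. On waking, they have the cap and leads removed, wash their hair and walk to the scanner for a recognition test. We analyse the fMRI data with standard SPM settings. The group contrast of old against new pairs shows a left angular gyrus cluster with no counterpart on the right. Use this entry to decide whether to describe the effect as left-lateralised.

Most people would start by extracting estimates from both sides of the existing contrast images, and that is correct here. It can fail when people are scanned wearing EEG equipment, which may lower local intensity until SPM drops real cortex from the analysis. Our cap and leads come off before scanning, so there is no such darkening to repair.

1. Define left and right angular gyrus regions from an atlas. Drawing them around the observed cluster would bias the comparison towards the left.
2. Average each participant's old-minus-new contrast within each region. The existing models will serve, because nothing in this protocol calls for rescaling or refitting.
3. Subtract the right value from the left and test those differences against zero. This is necessary because two similar responses can fall on opposite sides of a map's significance threshold.
4. Report both regional means and the confidence interval for their difference, so that readers can judge its size. Describe the effect as left-lateralised if the left response is reliably larger.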